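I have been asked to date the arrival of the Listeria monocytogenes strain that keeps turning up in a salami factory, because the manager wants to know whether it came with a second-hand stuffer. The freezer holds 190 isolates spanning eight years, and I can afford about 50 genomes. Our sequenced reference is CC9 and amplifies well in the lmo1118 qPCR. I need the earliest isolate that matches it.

My earliest positive may not be my earliest match. Near-identical members of one clone can differ in carrying lmo1118, so the reference amplifying doesn't justify dropping negatives. I could wrongly blame the stuffer.

I'll set Ct cutoffs just above the early cluster of known positives, using positive and negative controls at matched DNA concentrations. Then I'll test CC9 negatives for the factory's other clonal complexes, commonest first, excluding only clear positives. Whatever stays unassigned, including intermediate signals, gets species confirmation and sequencing alongside early CC9 positives. Genome-wide distance will decide which isolates match.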